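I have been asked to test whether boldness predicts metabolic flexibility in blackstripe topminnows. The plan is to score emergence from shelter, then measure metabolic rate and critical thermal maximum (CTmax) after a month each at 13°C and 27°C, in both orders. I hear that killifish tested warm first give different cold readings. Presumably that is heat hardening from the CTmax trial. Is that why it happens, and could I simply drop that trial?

I am surer of the effect than of my explanation. Warm-first Fundulus heteroclitus have lower cold metabolism and about a degree more cold CTmax, with no apparent difference in the warm. Hardening is only one candidate. The fish could instead be acclimating slowly to cold, or cold starters from winter housing might still be in winter condition. In either case, dropping the trial would leave the problem intact.

If topminnows follow their relative, warm starters will look somewhat more metabolically flexible, and pooling will blur my boldness relationship despite the balanced design.

I need about 15 fish kept at 13°C and 15 matched fish taken through the warm month, CTmax trial and cold month. I will measure them cold on the same days and get a confidence interval for the metabolic gap.

Unless it excludes anything big enough to disturb the boldness slope, I will go with my best bet: everyone measured after eight weeks cold and again after four weeks warm, with constant-temperature controls for drift and retesting.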